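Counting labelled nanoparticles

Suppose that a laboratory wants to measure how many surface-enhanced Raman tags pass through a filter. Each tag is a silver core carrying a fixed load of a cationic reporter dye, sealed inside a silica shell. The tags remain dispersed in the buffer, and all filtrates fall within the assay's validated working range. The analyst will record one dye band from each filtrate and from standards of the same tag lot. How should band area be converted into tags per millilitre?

Use an ordinary calibration line. More analyte can give less signal when it meets bare colloid: berberine on hydroxylamine-reduced silver, without an aggregating agent, peaks near 1 µM, so one intensity can mean two concentrations. Here, however, the dye is sealed in. Adding dispersed tags changes neither the dye coverage nor the hotspots, and signal rises with tag number throughout the working range. No search for a peak is needed. Fit blank-corrected band area against the standards' tag concentrations, then calculate each filtrate's concentration as (area − intercept)/slope.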